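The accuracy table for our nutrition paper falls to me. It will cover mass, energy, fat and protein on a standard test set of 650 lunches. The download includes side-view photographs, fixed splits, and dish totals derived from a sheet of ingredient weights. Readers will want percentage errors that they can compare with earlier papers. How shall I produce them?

All four targets descend from one set of recorded amounts. When references share inputs like that, a single bad input contaminates several at once, each in proportion to its contribution.

A hugely overstated butter weight would inflate fat and energy while barely touching protein. Our model would predict the visible portion, and I might write a whole paragraph explaining its supposed weakness on fat.

I'll therefore vet the labels before generating predictions, standard though they are. I need extremes and quartiles for every target in every split, each ingredient set against its normal portions, and a check of the sums. Photographs will help separate feasts from typos. I'll log evidence-backed corrections, recompute all four targets, and exclude what can't be mended.

Percentage error is 100 × mean absolute error / mean reference, with that denominator recalculated for each version. The table will give original-label results for comparison, corrected-label results for accuracy, and counts of changes and exclusions.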